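Dear Mira,

Anyone tracking injected cells by PET would assume that radioactivity in bone means cells in bone. Yet dying cells release their radioactive metal, which settles there by itself and exaggerates their arrival.

Immunologists likewise take the surface protein CD3 to mean a T cell. But natural killer cells acquire it by touching activated T cells, and get excluded from their own count. Both labels have stopped tracking identity. Now consider your plan.

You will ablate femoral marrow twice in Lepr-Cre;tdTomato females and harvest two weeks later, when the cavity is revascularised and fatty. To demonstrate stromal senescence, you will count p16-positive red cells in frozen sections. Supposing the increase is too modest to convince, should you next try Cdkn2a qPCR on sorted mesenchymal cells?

You too are naming cells by a durable label, which can outlast whatever made it informative. Yours stays in its cell, but repeated injury turns stroma into adipocytes that remain red. In this model, p16 and SA-β-gal lie mainly in those adipocytes, so even a modest increase overstates stromal senescence. Sorting loses most mature adipocytes and yields a mixture, so qPCR cannot identify the cells you stained.

Go back to the sections. Co-stain p16 with perilipin for adipocytes and LepR antibody for present stromal identity, and assign each nucleus in z-stacks. For every mouse, record cells per marrow area and the positive fraction, separately for each type. Claim stromal senescence only if that fraction exceeds controls within perilipin-negative, LepR-positive cells.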